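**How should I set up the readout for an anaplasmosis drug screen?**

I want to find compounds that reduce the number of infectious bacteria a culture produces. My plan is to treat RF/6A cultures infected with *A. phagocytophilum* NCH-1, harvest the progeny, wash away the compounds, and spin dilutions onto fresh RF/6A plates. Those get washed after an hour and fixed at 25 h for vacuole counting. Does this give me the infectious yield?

**Best answer:** It will once you stop release on the counting plates. From about 18 h, vacuoles there empty by exocytosis and their bacteria start small secondary vacuoles. The net result by your fixation time is a severalfold undercount that no longer reflects one round of infection.

Sixteen hours after inoculating the fresh plates, add chloramphenicol to 105 µM (34 µg/mL), and keep it there until fixation. Keep it out of the compound-treated source cultures and their vehicle controls, which must be free to produce progeny. Then rank your compounds by yield relative to vehicle.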